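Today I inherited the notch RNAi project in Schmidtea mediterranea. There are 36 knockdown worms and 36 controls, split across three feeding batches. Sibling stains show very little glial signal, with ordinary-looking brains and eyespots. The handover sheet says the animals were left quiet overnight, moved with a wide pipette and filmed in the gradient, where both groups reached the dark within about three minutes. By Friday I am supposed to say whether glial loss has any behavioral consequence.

The words that catch my eye are "left quiet overnight." These worms have only been tested at rest, when missing glia may hardly show. If glia clear transmitters and waste, trouble could emerge only after prolonged activity. That mechanism is unproven, but I need a sustained challenge before calling the behavior normal, and I cannot count on tapping the dish to supply it.

I will use 20 unbroken minutes on the orbital shaker at 75 rpm, with an LED 28 centimeters overhead. The evidence behind such settings is thin, so spare controls go first. If they navigate worse afterward, I will ease off.

Next I will take fresh five-minute baselines, releasing worms at mid-gradient with room light shut out. Both groups then get the challenge in matching dishes with equal amounts of planarian water, and I will watch a thermometer for warming. They go directly back into the arena. I don't know how quickly they recover, so I will skip dark acclimation and offset the batches to keep every transfer equally brief. A few worms will run twice without stimulation, in case repetition itself matters.

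I will log position every minute, with darker meaning higher, so that I can tell latecomers from worms that never arrive. Both stay in the dataset. For minutes one through five, I will run one-sample t-tests against the midpoint with Bonferroni correction, and I will also compare the groups directly. My key number is (notch after − notch before) − (control after − control before), modeled with worm and batch effects. A value below zero would indicate that stimulation uncovered a deficit.

Speed and heading should tell me whether any problem lies in crawling or orienting. Afterward I will stain these animals, since surviving glia could weaken the effect. Notch is expressed in other tissues too, so Friday's report must stop short of blaming glia outright.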